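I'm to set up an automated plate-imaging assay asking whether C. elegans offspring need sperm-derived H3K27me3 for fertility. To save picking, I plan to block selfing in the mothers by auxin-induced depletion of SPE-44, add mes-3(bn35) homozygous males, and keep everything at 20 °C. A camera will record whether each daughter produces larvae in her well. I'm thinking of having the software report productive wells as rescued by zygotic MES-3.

The camera can detect larvae, but calling them evidence of rescue assumes that this cross would reveal the paternal defect. That defect is known with mes-3/+; fem-2(ts) mothers, where homozygous mes-3 fathers give mostly sterile hermaphrodites, even among heterozygotes. It reportedly depends on both maternal mutations. The sensitizer might be fem-2 itself or something accompanying it, such as development at 24 °C, and my design drops both.

I'll start with reference wells. From mes-3(bn35)/hT2-GFP; fem-2(b245ts) kept at 15 °C, I'll shift L4s to 24 °C and use their feminized green daughters as mothers. Fathers will be first-generation non-green homozygotes or green heterozygotes from the 15 °C stock.

Alongside, I'll raise auxin-treated mothers that also carry mes-3/+, matching the 24 °C history and mating age. Each kind of mother gets each kind of father, all offspring grow at 15 °C, and I compare fathers within offspring genotype. The software will report only fertile or sterile. I'll adopt auxin if it too gives high sterility only with homozygous fathers, and otherwise automate the fem-2 cross.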